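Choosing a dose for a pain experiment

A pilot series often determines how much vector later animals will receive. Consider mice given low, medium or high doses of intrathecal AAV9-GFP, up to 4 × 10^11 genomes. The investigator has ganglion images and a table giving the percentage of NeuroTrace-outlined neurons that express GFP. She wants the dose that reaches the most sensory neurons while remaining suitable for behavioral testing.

The table alone cannot settle the choice. High doses can leave bright GFP neurons without NeuroTrace staining, while other neurons are replaced by satellite cell nodules. Neither gets outlined. Search the GFP channel for missed, nucleated neurons and calculate 100 × (P + A)/(N + A), where N counts outlined neurons, P their positives, and A the added positives. The adjustment is unvalidated and may be small, so retain both percentages. Then grade adjacent hematoxylin and eosin sections blind for mononuclear cells and nodules. Prefer a dose without lesions, since neuronal loss could itself alter behavior.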